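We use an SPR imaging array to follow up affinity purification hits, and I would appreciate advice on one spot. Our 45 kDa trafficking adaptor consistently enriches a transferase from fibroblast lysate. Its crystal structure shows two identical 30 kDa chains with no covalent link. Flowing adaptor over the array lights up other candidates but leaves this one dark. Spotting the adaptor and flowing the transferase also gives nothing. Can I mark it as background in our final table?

Please test its single subunit first. Your adaptor could be catching free chains in lysate by the face they use to pair. Purified transferase is mostly assembled, so both array layouts would conceal that face. Evidence for this comes from just one pair of proteins, and these settings are starting points.

1. If you can, separate untreated lysate by size exclusion and find the transferase by mass spectrometry. Elution near 30 kDa suggests that free chains are available.

2. Prepare a separate array with lightly activated, low-density amine coupling, favoring one tether per dimer. Include an unrelated protein. Measure each spot's immobilized response against its bare-surface baseline.

3. Run adaptor from 0.05 to 25 µM, and repeat the reverse layout, without acidic regeneration.

4. If both stay negative, expose the transferase spots to 10 mM glycine for 30–60 seconds, then restore running buffer. Work from pH 3 toward pH 2, using the gentlest pulse that succeeds.

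5. Confirm that the immobilized signal levels off at 50%. This matters most, because it is your evidence that the untethered chains have left. A smaller drop suggests incomplete separation, multiple tethers, or separation during coupling.

6. Repeat the adaptor titration. For one site per chain, Rmax is the remaining response × 45/30.

7. Exclude stickiness caused by acid. Unrelated analytes should not bind the transferase, and adaptor should not bind the pulsed control spot. Independently, flow transferase peptides of 15–20 residues, from inside and outside the interface, over immobilized adaptor. Screen at 20 µM and then titrate, using a more sensitive instrument if necessary.

Retain the candidate if either form binds specifically and with concentration dependence, and record which form. Reject it if both intact layouts and the verified monomer are negative. If you cannot verify dissociation, enter it as unresolved. The procedure is unsuitable if the chains unfold irreversibly, and binding proves neither native folding nor a role in cells.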